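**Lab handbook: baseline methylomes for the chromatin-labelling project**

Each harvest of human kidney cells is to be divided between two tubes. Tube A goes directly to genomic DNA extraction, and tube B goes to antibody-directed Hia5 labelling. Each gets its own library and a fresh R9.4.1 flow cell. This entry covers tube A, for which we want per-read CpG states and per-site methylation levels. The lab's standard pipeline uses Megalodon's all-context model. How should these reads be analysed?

Use the standard Megalodon pipeline. Its all-context model runs into trouble when reads carry added 6mA, which shifts the pore current: on amplified DNA labelled with Hia5 in vitro, its single-read CpG calls become little better than chance. Tube A never meets Hia5 and is sequenced separately, so its reads carry no added 6mA. On such DNA the model's CpG calls are excellent.

1. **Select the raw signal files for tube A.** Match the run identifier to the sample sheet, as for any analysis, so that the results are assigned to the right harvest.
2. **Run Megalodon v2.5.0 with res_dna_r941_min_modbases-all-context_v001.cfg.** This model matches the R9.4.1 pores. Supply the project's human reference assembly so that coordinates agree across samples.
3. **Request both per-read and aggregated modification output.** The first preserves patterns along molecules, and the second gives levels at each site.
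4. **Keep the 5-methylcytosine calls at CpGs.** The model reports other contexts as well, but they are outside the purpose of this baseline.
5. **Apply the pipeline's usual confidence threshold.** Leave ambiguous positions uncalled, and use the same threshold for every harvest so that differences do not come from filtering.
6. **Calculate each site's level.** Divide methylated calls by the sum of methylated and unmethylated calls. Report that sum too, because a level based on few reads is imprecise.
7. **Do the routine quality checks.** Review mapping rate, read length and coverage, which reveal ordinary library or sequencing problems.
8. **Save the model name and settings with the output.** This lets someone else reproduce the baseline.

Tube B is a separate job, and its labelled reads should have their CpGs called with nanopolish or nanoHiMe. Tube A needs neither a change of caller nor extra controls for label interference, so release its Megalodon calls once the routine checks pass.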